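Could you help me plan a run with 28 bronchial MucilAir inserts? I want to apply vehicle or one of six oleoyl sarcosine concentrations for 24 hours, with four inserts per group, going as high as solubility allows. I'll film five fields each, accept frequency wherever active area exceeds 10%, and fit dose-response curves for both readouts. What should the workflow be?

Your most important addition is measuring survival on all 28 inserts. A day of oleoyl sarcosine can destroy most viability while leaving a large, variable active area. Frequency falls, but your 10% threshold could still pass dying tissue as functional.

Take medium for lactate dehydrogenase (LDH), record the videos, wash, read transepithelial resistance, run resazurin and fix for histology. Normalize viability to vehicle and weigh the assays together, since low resistance also occurs in living tissue.

Before fitting, graph each insert's area and frequency against its viability. Keep viable inserts with low areas. Play back any low-viability insert exceeding 10%, reporting attached beating cilia as survivors in damaged tissue and rejecting readings from debris, drift or floating cells.

Should false readings turn up, try omitting inserts from both curves when viability is below 50% and LDH or histology agrees. That cutoff is unvalidated and may remove real beating, so also fit at 30%, at 70% and with everything included. Present those fits side by side if enough doses remain. Otherwise, report the highest no-effect and lowest-effect concentrations.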